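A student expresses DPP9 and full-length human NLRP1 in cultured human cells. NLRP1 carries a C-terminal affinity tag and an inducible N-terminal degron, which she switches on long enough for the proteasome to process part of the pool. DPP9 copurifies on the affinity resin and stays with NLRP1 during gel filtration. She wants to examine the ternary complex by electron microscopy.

**When does this complex require separately expressed UPA?**
It does when built from isolated human FIIND, whose halves stay together after autocleavage. The resulting weak binary complex copurifies convincingly, then dissociates during SEC–MALS.

**Does that apply here?**
No. Degrading the N-terminal portion of some NLRP1 molecules releases their UPA-containing fragments, while the remaining molecules provide complete FIIND.

**What should she do next?**
She should proceed with her existing constructs, pooling the peak and preparing grids. Since laboratories report mixed assembly results, she should confirm the composition during routine particle classification.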